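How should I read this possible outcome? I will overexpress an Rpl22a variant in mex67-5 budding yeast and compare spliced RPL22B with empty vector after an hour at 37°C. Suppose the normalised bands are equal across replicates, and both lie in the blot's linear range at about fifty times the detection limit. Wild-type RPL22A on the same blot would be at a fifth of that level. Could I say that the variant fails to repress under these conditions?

Equal bands arise either because a protein does not repress or because the control has almost no RNA left to lose. The second happens when the mex67-5 block depletes spliced RPL22B, and deleting RRP6 then exposes the hidden repression. Outcomes vary among labs, which is why you check the shifted empty-vector lane.

Yours would be fifty times above the detection limit, with wild-type protein showing that a severalfold decrease is measurable. Keep RRP6, make the ordinary comparison, and conclude that the variant does not detectably repress under these conditions.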